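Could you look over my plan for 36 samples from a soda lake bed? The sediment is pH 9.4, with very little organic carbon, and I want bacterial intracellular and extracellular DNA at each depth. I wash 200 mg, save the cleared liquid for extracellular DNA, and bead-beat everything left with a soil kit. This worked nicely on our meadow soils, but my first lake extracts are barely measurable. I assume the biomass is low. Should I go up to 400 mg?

What catches my eye is the alkaline, organic-poor sediment in your bead tube. Even 200 mg can cost more DNA than its attached cells supply, perhaps through adsorption or shielding. Success with soil does not rule this out.

Start without the solids. Mix 200 mg with 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone, gently, twice for 5 minutes, chilling between. Spin at 500×g for 10 minutes at 4 °C. Repeat twice with 400 µL, then spin the pooled supernatants at 10,000×g for 30 minutes at 4 °C. Bead-beat only that pellet, and purify extracellular DNA from the liquid without lysis.

Evidence for sediments is thin and mixed, so pilot this. Spike replicates with distinguishable gram-positive cells, gram-negative cells and free DNA, about 10^7 copies each, 15 minutes before washing. Holding buffers constant, compare pellet, solids and both by digital PCR, checking inhibition and crossover between DNA fractions. If adding solids lowers recovery, omit them, or extract them separately if native 16S profiles show you would miss attached organisms.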